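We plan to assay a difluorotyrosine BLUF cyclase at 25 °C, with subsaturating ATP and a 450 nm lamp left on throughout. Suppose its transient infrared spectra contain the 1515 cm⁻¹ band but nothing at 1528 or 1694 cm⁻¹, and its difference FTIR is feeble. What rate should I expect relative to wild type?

You're forecasting a steady population from how much one flash converts and how much two conditions differ. Populations also depend on how long their members last, and on how many were there to begin with.

With a lit state lasting seconds, your lamp could sustain activation that the transient spectra miss. Any enzyme active before illumination would also cancel from the FTIR. These are plausible explanations rather than measured ones, but both would make a forecast of zero too low.

Your rate could be anywhere from nothing to roughly wild type's. Such a variant can turn over more slowly yet have a lower KM, leaving efficiency almost intact, and feeble FTIR doesn't exclude that. For an early hint, look for a visible red shift under the lamp, even just 5 nm. Whatever you see, measure light and dark rates over a range of ATP, and report kcat, KM and their ratio.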